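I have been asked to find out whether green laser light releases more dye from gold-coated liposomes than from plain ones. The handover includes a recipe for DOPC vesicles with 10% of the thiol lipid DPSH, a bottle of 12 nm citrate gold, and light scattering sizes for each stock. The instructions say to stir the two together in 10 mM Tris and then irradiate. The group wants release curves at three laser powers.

My curves will mean little unless the gold actually attaches. DPSH's phosphate makes these membranes negative, so they will repel citrate gold before Au–S bonds can form, and I would mostly be heating free particles. I will check the zeta potential, remake the vesicles with DOPC, cationic DOTAP and DPSH at about 65:25:10 by mass, and confirm that they are positive before adding gold. The plain controls will use the same lipids. Before irradiating, I want a Z-average roughly 15–45 nm larger, polydispersity near 0.2 or below, and no separate gold or aggregate peak.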